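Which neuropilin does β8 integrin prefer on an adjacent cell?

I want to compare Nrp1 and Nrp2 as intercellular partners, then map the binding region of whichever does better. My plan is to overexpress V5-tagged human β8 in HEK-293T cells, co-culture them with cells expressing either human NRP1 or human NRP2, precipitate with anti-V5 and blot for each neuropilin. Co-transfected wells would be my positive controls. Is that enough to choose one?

Best answer: The usual approach mixes integrin-only cells with partner-only cells, but it can make a real partner look negative. In HEK-293T cells, overexpressed β8 brings down detectable neighbouring NRP1 only when the integrin cells also express Nrp1. That rests on unquantified blots of one pair, so Nrp2 needs its own test.

Keep your mixes, and add β8-plus-rat-Nrp1 cells with human NRP1 neighbours, and β8-plus-rat-Nrp2 cells with human NRP2 neighbours. Mix 24 hours after transfection and co-culture for 48 hours. Check that each antibody detects the human protein and gives no band in lysate containing only the rat version.

For each mix, substitute empty-vector neighbours to reveal signal from other sources. Also precipitate from separately prepared, combined lysates to reveal binding after lysis. Normalize to recovered β8, remembering that different antibodies give different intensities for equal amounts of protein.

Don't drop either candidate because its integrin-only mix is blank. Take forward whichever gives a co-culture band with both controls clean, or both if both do, and record whether added neuropilin was needed.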